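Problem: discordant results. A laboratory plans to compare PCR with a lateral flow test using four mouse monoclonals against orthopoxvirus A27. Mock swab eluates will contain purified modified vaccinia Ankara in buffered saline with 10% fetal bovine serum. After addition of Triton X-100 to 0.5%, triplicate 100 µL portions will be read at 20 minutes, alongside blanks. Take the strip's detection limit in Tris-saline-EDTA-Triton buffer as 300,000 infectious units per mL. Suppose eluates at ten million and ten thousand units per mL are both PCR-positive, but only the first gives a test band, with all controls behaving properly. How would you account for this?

I would first place both samples against the strip's detection limit. Ten million units per mL is about 33 times above it, while ten thousand is 30 times below. In 100 µL, you are applying a million or a thousand infectious units to a strip that needs about 30,000. PCR amplifies its target and can detect tens of genomes, and virus preparations usually contain more genomes than infectious units, so both samples should be comfortably positive by that method.

The strip does rely on the virus carrying accessible A27, which is worth considering because modified vaccinia Ankara has lost or disrupted many genes. However, it retains A27, and purified preparations consist largely of mature virions, which display that protein. Triton also disrupts any outer envelope that might cover it. The band at the higher concentration, with clean blanks, shows that the antibodies recognise this material.

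The limit was also established in a simple buffer, whereas your eluates contain 10% serum, which could alter flow or binding. To explain the missing band, though, the low sample would have to be detectable without serum, and it is already 30-fold short. Serum might shift the limit modestly, but it would take roughly a 30-fold loss of sensitivity to erase the high sample's band, and that has not happened.

The discordance is therefore the expected difference in analytical sensitivity. The low eluate contains ample DNA for PCR but too little A27 for a visible line, and neither test has malfunctioned. A negative strip cannot exclude virus at low concentration. If you want the actual limit in this matrix, run twofold or threefold dilutions from about three million down to 30,000 units per mL.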